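Do equal inputs buy equal shares? Frog oocytes given equal amounts of RNA for two potassium channel subunits, human β2 and mouse β3a, produce currents resembling β2 alone, although β3a works well by itself. Nobody knows why. In general, competitive strength must be calibrated, because it cannot be read from the quantity supplied.

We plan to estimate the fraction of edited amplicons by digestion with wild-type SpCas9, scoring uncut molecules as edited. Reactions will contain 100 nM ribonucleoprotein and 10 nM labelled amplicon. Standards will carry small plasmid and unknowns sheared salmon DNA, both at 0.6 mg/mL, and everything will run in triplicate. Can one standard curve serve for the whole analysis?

Two materials with access to one limited partner are being treated as equivalent because their amounts match. If either takes more, whatever else needs that partner will read low. The correspondence is one of pattern:

- The channel's limited places correspond to active Cas9.
- The overshadowed β3a corresponds to the amplicon.
- The dominant β2 corresponds to carrier, which probably sequesters enzyme.

Stronger inhibition in the unknowns would leave unedited molecules uncut, inflating the editing estimate in all three replicates.

That is the direction to expect, since sheared genomic DNA hinders Cas9 far more than the same weight of plasmid, chiefly by lowering its plateau. Before calibrating, titrate each carrier from zero to 0.6 mg/mL against wholly unedited amplicon. Measure rate and unnormalised amplitude, choose a dose allowing nearly complete cleavage, and use that carrier and dose for standards and unknowns alike.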